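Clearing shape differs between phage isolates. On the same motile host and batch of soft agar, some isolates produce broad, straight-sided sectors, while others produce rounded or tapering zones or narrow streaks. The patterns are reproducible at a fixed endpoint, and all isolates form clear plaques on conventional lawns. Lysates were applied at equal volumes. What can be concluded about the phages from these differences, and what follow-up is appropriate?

The isolates all lyse this host, but the shapes can't yet be attributed to phage traits, because equal volumes may contain very different numbers of phage.

1. Titre each lysate on this host, then repeat at matched doses, such as 10⁴, 10⁶ and 10⁸ PFU, keeping spot volume and distance fixed. If shapes converge, dose was responsible.
2. Take time-lapse images, ideally for two days on 24 cm plates, since the shapes may be stages of one process. A straight sector can taper to a streak as unconsumed attractant draws its flanks inward. A streak that keeps extending with the front suggests stable phage transport, while a zone left behind suggests the front has escaped.
3. For differences that persist, measure adsorption rate, latent period and burst size, since different combinations can produce the same shape.
4. Test cells from closing zones for resistance.

Include a spot of phage-free lysate medium to reveal any disturbance from the drop itself.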